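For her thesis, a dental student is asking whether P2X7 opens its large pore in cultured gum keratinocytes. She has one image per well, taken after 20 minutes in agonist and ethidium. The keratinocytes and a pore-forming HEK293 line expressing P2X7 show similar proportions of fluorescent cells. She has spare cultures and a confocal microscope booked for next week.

Images like hers arise as ethidium crosses the membrane and builds up on nucleic acids. A bright nucleus shows that enough dye arrived, but reveals neither when it came nor whether anything larger could follow.

**1. What is missing from her evidence?**

She needs a larger dye and onset times. The canonical pore admits cations up to about 900 Da, whereas ethidium bromide is only 394 Da as the salt. Cells with narrower permeability can catch up with a control's ethidium count while shutting out TO-PRO-3, whose salt is 671 Da.

**2. What should she do next week?**

Above all, she should test both dyes in parallel wells of both cell types, under vehicle, agonist, and agonist with a selective antagonist. To confirm activation, she should show a calcium signal that requires extracellular calcium and is weakened by the antagonist.

Holding pH steady at 37°C, she should image every few seconds for at least 20 minutes. Ethidium is excited at 543 nm and read near 605 nm, and TO-PRO-3 at 633 and 661 nm. Each dye's threshold is its vehicle mean plus three standard deviations. She should report percent positive and time to first uptake, omitting shedding cells because they can stain without pores. She should also note blebbing and assess caspase-3 and viability around 20 hours later.

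**3. How should she interpret the outcome?**

Uptake of both dyes, reduced by the antagonist, supports the pore. TO-PRO-3 failure in the HEK293 control means the assay needs repair. Failure only in keratinocytes indicates ethidium permeability without detectable large-pore formation under her conditions.

In that event, she should stimulate longer or harder, retest stratified cultures, and seek truncated receptors using splice-junction PCR and an antibody binding outside the C-terminus. The truncation link is only a correlation from a single epithelial line. Her assay will not identify ethidium's route or an exact size limit, since the dyes also differ in charge.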